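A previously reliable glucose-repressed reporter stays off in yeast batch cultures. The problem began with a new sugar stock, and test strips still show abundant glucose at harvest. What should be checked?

Check the concentration of the new stock and how much went into the medium. The reporter is probably behaving correctly, since it should stay off while glucose remains. The likeliest explanation is too much sugar, such as a 40% stock used as though it were 20%, or glucose added to a premix that already contains it. Confusing anhydrous glucose with the monohydrate changes the concentration by only about 10%, which is unlikely to be enough.

Measure glucose in the stock and in uninoculated medium with an enzymatic assay or HPLC. A refractometer gives a quick check on the stock, with 20% w/v reading roughly 18 to 19 Brix. Test strips will also do if you dilute the samples into range alongside a known standard, but undiluted medium saturates them. If the concentration is high, remake the stock, bringing it to final volume after the sugar dissolves.

If the starting glucose is right, the cells are consuming it too slowly, so compare harvest OD with earlier runs. Poor growth points to an inhibitory stock, particularly one that is brown from overheating or was autoclaved with other ingredients. Use a fresh, filter-sterilised solution. If the old stock also contained supplements, check that these were not dropped, because cells that run out of nitrogen or a required amino acid leave sugar behind.

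The quickest decisive experiment is to split one preculture between media made with the suspect stock and with fresh 2% glucose, ideally from another bottle. Follow OD, glucose and reporter signal for 48 hours. Also wash some cells into medium with 0.05% glucose and 3% glycerol, which should turn on a simple glucose-repressed reporter within several hours. If even those stay off, check the detection reagents and restreak from the freezer.

For future runs, time the harvest from measured glucose exhaustion, allowing at least four to six hours afterwards. Starting with 1% glucose will bring that point forward.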